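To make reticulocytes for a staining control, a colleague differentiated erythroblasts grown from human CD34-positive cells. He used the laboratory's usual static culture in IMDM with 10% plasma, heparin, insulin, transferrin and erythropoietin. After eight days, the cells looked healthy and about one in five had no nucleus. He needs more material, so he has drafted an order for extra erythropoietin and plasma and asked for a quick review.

Try human plasma-like medium (HPLM) as the base before buying more supplements. IMDM itself can hold back terminal differentiation, and plasma at 10% does not make up for its unphysiological composition. Switching can bring day 8 enucleation to half or better and produce more cells.

HPLM needs only 3 U/mL erythropoietin, 2% human serum and 500 µg/mL holo-transferrin. With serum replacing plasma, he can drop heparin and insulin. He should renew the medium on days 3 and 6, and can omit erythropoietin after day 3.

The recipe suits CD34-derived cells, but the gain for them is less certain. To measure it, he should run cells from three or more donors in both bases with everything else equal. On day 8, he should multiply each viable count, excluding expelled nuclei, by the CD235a-positive, DRAQ5-negative fraction and divide by the starting cell number. Cytospins will verify the gate, and the higher yield should decide the order. He should also confirm that the resulting reticulocytes stain suitably for use as a control.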